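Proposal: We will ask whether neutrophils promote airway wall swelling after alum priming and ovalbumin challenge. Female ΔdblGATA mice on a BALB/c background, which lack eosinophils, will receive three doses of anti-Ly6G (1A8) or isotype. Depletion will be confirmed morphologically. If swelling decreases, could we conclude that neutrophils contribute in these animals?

Review: Defining the removed cells by one marker invites misattribution if another resident shares it. This is how T cells carrying a Rorc reporter come to be tallied as innate lymphoid cells. In ordinary allergic lungs, eosinophils can express Ly6G and dwindle under 1A8, probably by direct depletion, so I would normally request their counts and, if these fell, an eosinophil-directed arm.

That confusion requires eosinophils to be there, however, and this strain has none in either group. Their loss cannot explain a difference. The two-arm design is sufficient as proposed. With depletion confirmed, reduced swelling would support a neutrophil contribution in these mice, and the authors may say so.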